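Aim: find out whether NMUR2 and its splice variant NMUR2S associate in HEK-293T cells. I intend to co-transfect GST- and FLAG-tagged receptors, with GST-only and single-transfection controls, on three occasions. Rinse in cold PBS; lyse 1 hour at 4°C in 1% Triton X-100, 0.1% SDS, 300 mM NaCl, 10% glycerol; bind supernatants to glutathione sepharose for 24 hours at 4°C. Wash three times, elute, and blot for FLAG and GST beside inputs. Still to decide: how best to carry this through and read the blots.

A FLAG band in the eluate means that FLAG-tagged receptor stayed with the beads through three washes. Without any association, it could get there by sticking to sepharose or GST, but it would then also appear in the FLAG-receptor-alone or GST-only lanes. The planned controls cover that route.

A subtler possibility is that the hydrophobic receptors aggregate after extraction, which soluble GST would not reveal. However, 1% Triton supplies very roughly 100 µM micelles, against receptor concentrations probably well below 1 µM, so chance sharing of a micelle should be rare. The SDS is largely taken into mixed micelles, and cold, salt and glycerol further discourage nonspecific association. Some aggregation over 24 hours is possible, but it is unlikely to produce a strong, reproducible band from well-cleared lysate. Mixing lysates from the single transfections and processing them identically tests this cheaply, since aggregation after lysis would give a band there too.

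A real signal could also be hidden at elution, because boiled seven-transmembrane receptors often aggregate and remain at the top of the gel. Gentle elution avoids this.

The experiment can go ahead essentially as planned. Add protease inhibitors, clear the lysate hard, wash in detergent-containing buffer, and elute with glutathione or sample buffer at about 37°C for 30 minutes. Inputs should show comparable FLAG-receptor expression, and the GST blot should confirm bait capture, with broad glycosylated bands being normal. FLAG recovered with the GST-tagged receptor, but barely or not at all in the controls and mixed lysate, supports association in co-expressing HEK-293T cells, although it does not establish direct contact or surface location. An empty lane despite good inputs and capture means that no association survived these conditions.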